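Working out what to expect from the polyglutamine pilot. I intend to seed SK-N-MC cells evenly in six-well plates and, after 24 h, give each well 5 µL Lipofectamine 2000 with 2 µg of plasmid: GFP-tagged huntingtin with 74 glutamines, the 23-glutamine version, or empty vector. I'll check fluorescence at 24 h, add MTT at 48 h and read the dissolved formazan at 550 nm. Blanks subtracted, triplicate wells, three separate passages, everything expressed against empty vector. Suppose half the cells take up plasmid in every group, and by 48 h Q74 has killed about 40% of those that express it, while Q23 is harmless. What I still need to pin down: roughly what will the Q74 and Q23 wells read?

Living cells reduce MTT to formazan, so within the linear range the blank-subtracted absorbance follows cell number multiplied by activity per cell. The whole well contributes, including untransfected cells. Every group gets the same lipid and DNA dose, so normalising to empty vector largely cancels transfection toxicity.

In the Q74 wells, half the cells express the construct and 40% of those die, giving a loss of 0.5 × 0.4 = 20%. Could the survivors also convert less dye and exaggerate the apparent death? Surviving expressers amount to only 30% of the control cell number, so even a 10–20% metabolic slowdown would remove just another 3–6 percentage points. They would need to lose about two-thirds of their activity to double the drop, and nothing here suggests that. The decrease should mainly reflect real cell loss.

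I expect Q74 to read roughly 80% of empty vector and Q23 roughly 100%. If empty vector gives an absorbance of 0.80, that means about 0.64 for Q74 and 0.80 for Q23.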